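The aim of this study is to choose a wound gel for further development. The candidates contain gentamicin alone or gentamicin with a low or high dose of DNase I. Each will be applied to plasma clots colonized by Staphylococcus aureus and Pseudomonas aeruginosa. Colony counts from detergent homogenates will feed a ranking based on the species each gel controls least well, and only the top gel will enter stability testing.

We will establish that plated suspensions are equally dispersed before ranking any gel. DNase I increases S. aureus counts in this model despite gentamicin, likely because cells that would have shared a colony are plated apart. An unchecked ranking could thus favor the enzyme-free gel merely for leaving clusters intact.

A washed homogenate with no enzyme exposure will be divided, given DNase I or buffer too briefly for growth, and assessed by microscopy and plating. Sparse clumps and similar counts will support our existing processing. Persistent clumps will prompt stronger dispersal. If clumps diminish and counts increase, we will trial a short digestion of washed samples from all groups, verifying that it does not kill dispersed cells.

Blank gel and antibiotic-free gels at both enzyme doses will show the enzyme's own effect. This will be reported without subtraction, since it could contain real growth. Each species will be totaled per clot, including cells recovered from gel and rinses and washed free of gentamicin.

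Once clump sizes match, we will advance the gel with the greatest log reduction from blank gel for its less well controlled species.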